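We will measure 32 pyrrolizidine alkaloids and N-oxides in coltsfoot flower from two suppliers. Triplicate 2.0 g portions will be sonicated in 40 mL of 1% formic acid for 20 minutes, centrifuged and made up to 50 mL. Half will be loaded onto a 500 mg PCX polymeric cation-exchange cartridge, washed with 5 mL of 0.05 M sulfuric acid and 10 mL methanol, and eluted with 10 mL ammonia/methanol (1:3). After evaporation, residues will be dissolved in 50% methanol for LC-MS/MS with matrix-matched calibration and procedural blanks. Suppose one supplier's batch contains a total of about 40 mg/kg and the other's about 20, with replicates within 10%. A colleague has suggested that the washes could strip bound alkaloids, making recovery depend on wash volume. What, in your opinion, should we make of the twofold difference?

Let's follow one alkaloid molecule out of the flower. In 1% formic acid, at roughly pH 2, it takes up a proton and dissolves. That holds for the weakly basic N-oxides too, and for senkirkine, usually coltsfoot's main alkaloid. Twenty minutes of sonication and a wait at the centrifuge do little to its ester bonds. On the cartridge, it pairs with a sulfonate group while its carbon skeleton settles against the polymer.

Now we wash it. Could it let go? The sulfuric acid brings competing protons, but it also keeps our molecule charged, and hydrophobic contact helps hold it. Methanol then weakens that contact, but supplies no base and hardly any competing ions once the residual acid has passed, so the ionic grip remains. We might lose a little of the most weakly held N-oxides. However, to turn 40 into 20, we would have to lose at least half the alkaloid from one supplier's extract specifically, although both get identical wash volumes. That is implausible.

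Could our molecule be crowded off instead? We load only 20 to 40 micrograms of alkaloids, roughly 0.1 micromole, onto a few hundred micromoles of sites. Plant potassium and calcium will occupy many of those, but the mixed-mode resin favours organic cations, and two batches of the same flower should compete similarly. Matrix-matched standards added after cleanup would not correct such losses, so a spike before extraction would refine the absolute figures, but a twofold bias is unlikely.

Finally, ammonia removes the proton and our molecule leaves. It meets base only briefly before evaporation, and reaches the instrument essentially intact.

We should therefore take the difference as real: one batch contains about twice as much of the measured alkaloids, roughly 40 against 20 mg/kg. The washes can stay as written. The finding applies to these batches, since one from each cannot establish a consistent difference between suppliers.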